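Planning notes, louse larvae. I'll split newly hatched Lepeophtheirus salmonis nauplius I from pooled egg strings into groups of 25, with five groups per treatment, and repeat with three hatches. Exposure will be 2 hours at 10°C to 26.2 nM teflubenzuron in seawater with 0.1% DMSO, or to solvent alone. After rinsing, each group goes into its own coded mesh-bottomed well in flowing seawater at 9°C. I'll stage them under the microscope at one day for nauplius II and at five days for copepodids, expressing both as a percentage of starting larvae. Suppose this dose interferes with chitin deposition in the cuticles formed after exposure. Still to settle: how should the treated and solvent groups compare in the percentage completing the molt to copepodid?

Your nauplius I lives on yolk and doesn't feed, so it takes up teflubenzuron across its body surface during the two-hour bath. The drug is lipophilic, and rinsing should remove the external dose much faster than the larva clears what it has absorbed. Its next cuticle is probably already partly built, so it may reach nauplius II looking normal. It must then make the whole copepodid cuticle after exposure. With chitin deposition impaired, as you suppose, that cuticle will poorly withstand the pull of muscles and the strain of shedding.

Could a larva merely be running late when you score it? At 9°C, the two naupliar stages together take roughly four days, perhaps a little more, so controls should have molted by day five, though with a modest margin. A delay of about a day could exaggerate the deficit. To explain it entirely, however, the drug would have to slow larvae while leaving them able to molt normally. Defective chitin mainly makes the molt fail when it is attempted, so most should be trapped, deformed or dead. Recording these separately from intact, swimming nauplii, and rechecking any of the latter on day seven, would show the difference.

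Expect a clearly lower percentage of copepodids in the treated groups, with most solvent controls completing the molt. The exact size of the drop depends on potency at this dose. Day-one nauplius II percentages may be similar between treatments, and low in both if the first molt is still under way.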